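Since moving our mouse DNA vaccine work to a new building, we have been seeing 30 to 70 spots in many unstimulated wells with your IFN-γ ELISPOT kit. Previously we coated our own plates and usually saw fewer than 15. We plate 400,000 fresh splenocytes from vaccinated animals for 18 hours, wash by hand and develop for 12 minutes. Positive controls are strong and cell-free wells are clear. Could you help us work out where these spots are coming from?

The likeliest explanation is the change of plates, since a precoated kit can reveal weak spontaneous secretion that your own plates missed. Clear cell-free wells argue against detection reagent artifacts or poor washing. However, the move could also have raised immune activation in the mice.

One experiment should separate these. Run naive and vaccinated splenocytes on both kit and self-coated plates, using the same medium. If your medium or serum also changed, compare old and new.

If both groups are high only on the kit plate, suspect sensitivity, especially if the spots are small and faint. Try 200,000 to 250,000 cells, watch development from about five minutes, and recheck the reader's size and intensity thresholds.

If both are high on both plates, look at the medium and the mice. Background that follows the medium calls for a different medium or a tested, low-endotoxin serum lot. Otherwise, check cell viability, transport time and the new facility's health reports, and compare mice housed elsewhere.

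If only vaccinated mice are high, it may be lingering activation, but primed cells can also respond to the medium, even a serum-free one. Compare yours with base RPMI without serum or added protein, and use that for all groups if background falls while the antigen response survives. If background stays high, rest and wash the cells before plating, or harvest a week or two later. Should that persist only with the kit, check with technical support whether any component resembles your encoded antigen.

Strong responses in your existing runs remain usable with each mouse's background subtracted, but repeat any borderline ones.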